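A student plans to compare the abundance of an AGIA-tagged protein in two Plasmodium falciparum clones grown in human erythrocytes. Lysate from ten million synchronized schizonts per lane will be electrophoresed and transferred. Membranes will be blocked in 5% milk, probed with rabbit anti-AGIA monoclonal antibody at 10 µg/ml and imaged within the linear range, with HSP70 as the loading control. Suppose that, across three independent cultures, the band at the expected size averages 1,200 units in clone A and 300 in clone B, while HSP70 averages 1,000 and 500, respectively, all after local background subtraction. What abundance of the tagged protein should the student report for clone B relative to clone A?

Your comparison rests on the tagged signal per unit of HSP70, which is 1,200/1,000, or 1.2, in clone A and 300/500, or 0.6, in clone B. The raw bands differ fourfold, but the control indicates that B's lanes contain half as much parasite material. Losses during harvesting and extraction can readily produce that despite equal starting counts.

I would consider whether the antibody also recognizes a parasite or erythrocyte protein, since 10 µg/ml is generous and local subtraction would not remove a comigrating band. That concentration is about 70 nM, or a few hundred picomoles in several millilitres. At a rough ten thousand to a hundred thousand copies per schizont, each lane holds 0.2 to 2 picomoles of target, so the antibody will not run out, and the excess could encourage weak binding elsewhere. However, an unwanted protein would have to run at the same size and contribute appreciably. Even if it supplied 100 units in B and a proportional 200 in A, the ratio would move only from 0.5 to 0.4. With a selective, high-affinity monoclonal and milk blocking, even that much is unlikely, and an untagged parental lane would show it.

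The other consideration is whether abundant HSP70 has stopped tracking the load, or differs because the clones are at different stages. You are working within the linear range and comparing synchronized schizonts, and modest differences in age are unlikely to shift this broadly expressed protein twofold. Nothing here gives you a reason to discard the correction.

The student should report that clone B contains about 0.5 times as much tagged protein as clone A after normalization to HSP70, meaning 50% of A's level, or twofold lower.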